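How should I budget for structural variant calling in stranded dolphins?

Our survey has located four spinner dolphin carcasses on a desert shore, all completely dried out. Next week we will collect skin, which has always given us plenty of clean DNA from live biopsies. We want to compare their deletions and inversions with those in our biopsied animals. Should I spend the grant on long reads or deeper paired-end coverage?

Your choice depends on how long the surviving molecules are, so change the collection plan before booking either. Extra coverage cannot restore the linking information lost when DNA breaks into short pieces.

On mummified dolphins, skin can give abundant, clean DNA that is badly fragmented, probably from exposure. The sheltered muscle may give less DNA in longer pieces. From each animal, remove deep muscle below and behind the dorsal fin, and store it bagged at −20 °C with no ethanol. Collect several extractions' worth, as some preparations may contain almost nothing. Put some skin in 96% ethanol too.

The evidence for preferring muscle is limited and inconsistent, so size the DNA from both tissues by automated electrophoresis. Do not rank extracts by concentration, which barely tracks integrity. Then use a small sequencing run to see how much of the best extract is dolphin.

Budget for paired-end reads, because even frozen muscle is unlikely to meet PacBio integrity requirements. Expect to miss some variants, particularly inversions, that better DNA would reveal.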